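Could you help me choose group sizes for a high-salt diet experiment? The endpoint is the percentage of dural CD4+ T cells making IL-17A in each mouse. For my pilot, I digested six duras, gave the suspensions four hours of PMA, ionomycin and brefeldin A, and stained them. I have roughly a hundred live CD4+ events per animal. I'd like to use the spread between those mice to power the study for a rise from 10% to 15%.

Revise the preparation before trusting that spread. At 100 cells, a 10% reading carries three points of counting error, and stimulating digested dura reportedly costs substantial viability.

Repeat the pilot, giving whole duras your four-hour stimulation and only then digesting them for 30 minutes at 37°C. Because the benefit is one laboratory's unquantified observation, include matched duras processed your way and compare viability, live CD4+ counts and cytokine signal. Take the better preparation's standard deviation, s, in percentage points. Roughly 16s²/25 mice per group gives 80% power at two-sided 5% significance.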